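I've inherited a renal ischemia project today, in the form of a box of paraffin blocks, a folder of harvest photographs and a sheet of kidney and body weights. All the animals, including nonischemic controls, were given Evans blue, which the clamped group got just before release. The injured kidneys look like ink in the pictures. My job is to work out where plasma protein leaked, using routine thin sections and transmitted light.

My instinct is to look for blue tubules, but what would an empty field mean? Leaked dye can go unseen in these sections even when the organ was this dark. Leaving off the counterstain won't rescue it. I could end up calling a badly leaking kidney intact.

So I need to detect albumin itself by immunohistochemistry. I'll tune retrieval and dilution until the controls have only faint vascular staining and small droplets. Then I'll tally the percentage of tubules in each zone with brown lumens or diffusely brown cells. Congested tissue is full of hemoglobin, so I also need a peroxidase quench, plus no-primary and DAB-only slides from injured blocks.

What can the dye still tell me? The photographs show gross leak, which should track both my scores and relative kidney weight. On unstained sections, blue red cells identify blood that came in after release. A colorless glomerulus may simply never have been reperfused.

The evidence here is only qualitative and the cause is unsettled, so I'll start by comparing consecutive sections from the darkest kidney.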